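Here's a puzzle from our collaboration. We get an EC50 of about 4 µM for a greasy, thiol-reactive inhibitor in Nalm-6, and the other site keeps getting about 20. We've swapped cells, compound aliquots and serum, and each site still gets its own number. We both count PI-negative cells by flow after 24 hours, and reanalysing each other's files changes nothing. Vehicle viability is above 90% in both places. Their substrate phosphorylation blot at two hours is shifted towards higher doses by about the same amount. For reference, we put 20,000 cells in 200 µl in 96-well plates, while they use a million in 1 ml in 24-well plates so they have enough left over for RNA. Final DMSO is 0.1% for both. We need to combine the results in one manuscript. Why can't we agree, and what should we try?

My best bet is cell density. You have 100,000 cells/ml and they have a million, so at any given concentration each of their cells gets a tenth as much compound. A greasy, thiol-reactive inhibitor partitions into membranes and is consumed by glutathione and protein thiols, so more cells lower the free concentration. Your EC50s work out at 40 and 20 fmol per cell, much closer than the molar values. The shifted two-hour blot also points to reduced exposure rather than a difference in how the cells die.

To test it, have both sites run 100,000, 300,000 and a million cells/ml in both plate formats, using one dilution series spanning about 0.5 to 64 µM. Seed into fresh medium just before dosing, and read the two-hour blot and 24-hour viability, pooling wells for the blot as needed. If density is responsible, the EC50 will follow it at either site. To confirm depletion, incubate compound for two hours with dense cells, sparse cells or medium alone, then measure what's left by LC-MS or transfer the supernatants to fresh sparse cells.

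If a gap remains at matched density, compare the media next, since mercaptoethanol or other added thiols can quench the compound and your swaps wouldn't have caught that. Then compare dosing, because an intermediate dilution left standing in medium can lose compound to serum, plastic or precipitation. Adding it straight from DMSO with immediate mixing fixes that. If the shift follows the plate, standardise the plate and volume.

For the manuscript, agree on one density, medium and dosing method, and repeat the key curves three times at each site. They can get enough RNA at your density by using 10 ml in a flask. Don't average the existing EC50s. Report each with its conditions and show the density series as the explanation. Their existing RNA data should still be usable, provided you relate the doses to their own viability and phosphorylation curves.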